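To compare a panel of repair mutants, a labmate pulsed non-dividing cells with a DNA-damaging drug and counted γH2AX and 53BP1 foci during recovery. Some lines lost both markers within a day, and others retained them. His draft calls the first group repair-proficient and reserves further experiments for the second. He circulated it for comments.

The lines he has excused need testing most. Both markers depend on one pathway and can fade in a particular mutant while breaks remain, which can invert the ranking. He should run neutral comets on every line, controls included, at washout and 24 hours, with foci scored at the same dose. He should then rank by treated minus vehicle mean tail moment at 24 hours across at least three independent experiments, checking conflicts on prematurely condensed chromosomes. For now, his draft can claim only foci clearance.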